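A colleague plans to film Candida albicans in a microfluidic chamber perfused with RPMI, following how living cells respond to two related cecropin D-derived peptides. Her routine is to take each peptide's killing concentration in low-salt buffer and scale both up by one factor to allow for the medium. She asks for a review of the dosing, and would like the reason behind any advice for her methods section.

One factor cannot be assumed to suit both. In dilute RPMI cultures, one such peptide inhibits by 90% at its buffer killing concentration, while its analogue needs about 30 times its own. That difference is established for one pair and strain. Unequal salt sensitivity might explain it, but so might other RPMI components, and behaviour under flow needs checking.

She should titrate each peptide in the chamber, at her filming density and duration, with untreated controls and doses below the buffer value. She should then film at doses that partly shorten hyphae while most cells exclude Sytox Orange.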